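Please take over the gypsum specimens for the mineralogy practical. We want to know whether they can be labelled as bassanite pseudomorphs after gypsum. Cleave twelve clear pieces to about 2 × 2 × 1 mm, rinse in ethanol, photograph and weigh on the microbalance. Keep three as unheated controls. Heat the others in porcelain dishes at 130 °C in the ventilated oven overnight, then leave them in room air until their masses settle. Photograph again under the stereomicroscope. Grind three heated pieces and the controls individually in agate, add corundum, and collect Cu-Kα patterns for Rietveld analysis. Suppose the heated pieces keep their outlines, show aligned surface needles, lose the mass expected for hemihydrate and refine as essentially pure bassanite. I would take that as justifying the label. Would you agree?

The label makes two claims that I need to test: the pieces now consist of bassanite, and their outward shape is inherited from gypsum.

The oven step gives me pause, because a night at 130 °C in ventilated air could take such small pieces beyond hemihydrate to soluble anhydrite. However, that phase readily takes up moisture from ordinary room air and becomes bassanite, and the pieces are left until their masses settle. Some bassanite may therefore form on the bench. That would matter for a claim about the dehydration pathway, but a pseudomorph can pass through an intermediate phase and still deserve its name.

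Bassanite and soluble anhydrite have similar diffraction patterns, so I also want independent evidence of water content. Each piece should weigh roughly 9 mg and lose about 15.7 percent on becoming hemihydrate, against 20.9 percent for anhydrite. The difference is roughly half a milligram, easily resolved on a microbalance. A mixture of gypsum and anhydrite could mimic the expected loss, but leftover gypsum would show distinctive reflections, and the corundum allows a check for substantial amorphous material.

Could grinding have produced the bassanite? The unheated controls would reveal that, and the mass loss was recorded while the pieces were intact. Preferred orientation might distort the refined proportions, but it is unlikely to hide a major phase while the weights also agree. The six unground pieces share the same treatment and have their own weights, so extending the identification to them is reasonable.

As for shape, the paired photographs document that the outlines survive. These are cleavage forms, but they are still inherited from gypsum. The aligned needles suggest that the parent structure guided growth, although the label does not require proof of that relationship.

Given those results, I would agree and label them bassanite pseudomorphs after gypsum as proposed. I am confident that the risk of mislabelling is small, since shape, mass and diffraction support the same reading.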